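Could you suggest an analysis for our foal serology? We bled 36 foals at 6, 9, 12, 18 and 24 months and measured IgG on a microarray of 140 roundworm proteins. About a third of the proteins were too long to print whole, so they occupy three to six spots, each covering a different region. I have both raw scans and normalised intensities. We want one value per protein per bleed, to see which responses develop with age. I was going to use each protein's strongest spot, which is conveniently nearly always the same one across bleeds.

Look at how the regions behave over time before settling on the strongest spot. An immunodominant region may already have reached a biological plateau, or the scanner's limit, by six months. It would then win at every bleed and give you a flat score while antibodies to the other regions were still rising. Finding the same winner each time cannot rule this out.

1. Take the normalised signals on a log scale. Within each foal and protein, calculate the Pearson correlation across the five bleeds for every pair of regions. Five points give a noisy estimate, so average over pairs and foals.

2. Use proteins near background as your benchmark. Flag any strongly bound protein whose regions correlate no better than theirs.

3. Plot every region against age, starting with the flagged proteins. This is the deciding step. Look for a high, level trace with changing traces beneath it, and inspect the raw scans for saturation. If there is just one unsaturated responder among silent regions, your maximum is reasonable. If the traces are parallel, either score will do.

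4. Keep the bright region, since it may carry the strongest real response. If you can, probe a slide with unrelated monoclonal antibodies and a matching detection reagent. Lack of binding argues against nonspecific capture.

5. Where a dominant region hides change, score the protein as (x₁ + … + xₖ)/k, using the log signals of all k regions, including the dominant one. Use identical regions at every bleed. Proteins printed whole keep their single value.

6. Compare the trends from the mean, the maximum and the separate regions. With one flat region and three rising equally, the mean shows three quarters of their rise. If it still looks nearly level, also report the dominant region and the rest separately.

Evidence for this masking is limited, and it may affect few or none of your proteins, so let the plots decide.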